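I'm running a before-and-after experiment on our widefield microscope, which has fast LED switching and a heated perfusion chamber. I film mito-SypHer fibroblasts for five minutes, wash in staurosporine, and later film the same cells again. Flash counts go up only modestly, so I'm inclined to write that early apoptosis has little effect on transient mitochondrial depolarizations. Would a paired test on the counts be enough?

What stands out is the staurosporine. It can make depolarizations several times more frequent while more than halving the share that produce a pH flash. Those effects partly cancel in your counts, and pairing cannot untangle them.

Repeat the experiment with 20 nM TMRM in every perfusate, switching LEDs quickly enough to get both images each second. Pick out sudden, recovering dips beyond baseline noise from the TMRM movie alone, one per synchronous region. Only afterwards, inspect SypHer for stable focus and a clear rise starting within a frame of each dip.

For each cell and period, calculate dips per minute and the share with a flash, then run your paired comparison on each. A period without dips has a rate of zero but no share. Include vehicle perfusions, and collect around 60–200 dips per condition over at least three experiments. Stop scoring when mitochondria lose their potential permanently.

Other groups' experience varies, so test this on your rig: before the drug, roughly nine dips in ten should come with a flash.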